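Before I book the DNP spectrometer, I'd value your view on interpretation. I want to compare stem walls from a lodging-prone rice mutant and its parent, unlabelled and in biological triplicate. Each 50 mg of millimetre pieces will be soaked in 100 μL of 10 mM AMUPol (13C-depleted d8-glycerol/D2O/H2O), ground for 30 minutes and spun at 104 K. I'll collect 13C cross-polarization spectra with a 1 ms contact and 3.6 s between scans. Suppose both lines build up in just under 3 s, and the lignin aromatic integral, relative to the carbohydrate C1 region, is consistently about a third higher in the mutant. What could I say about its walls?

Let's follow a piece of wall through the preparation. We soak it in a mild glycerol and water mixture, then grind it for half an hour. Cells break and some solubles escape, but lignin and the structural polysaccharides stay essentially as they were. Freezing then holds everything still, so the composition we care about survives.

Now we sit on a lignin ring, deep in a dense region that AMUPol barely enters. Could we receive less polarization than an exposed sugar, so that a more permeable mutant merely looks richer in lignin? The radical needn't reach us, because proton spin diffusion relays polarization over roughly tens of nanometres in a few seconds, while lignin and polysaccharides mingle within a few nanometres. We therefore share our enhancement with our carbohydrate neighbours. To fake a difference of a third, whole lignified regions would have to be much better polarized in one line. Thorough grinding and matching buildup times make that unlikely.

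Next we wait 3.6 s between scans and recover roughly 70% of our polarization, equally in both lines. During the 1 ms contact, our unprotonated carbons pick up less signal than sugar C1 does. That undercounts lignin, but the bias largely cancels between similar walls.

So we could say that the mutant's walls contain roughly a third more lignin-type aromatic material relative to polysaccharide, remembering that in rice this includes bound ferulate and coumarate. The ratio could reflect more lignin, less carbohydrate or both, and doesn't itself establish why the plants lodge. The comparison is sound, so go ahead and book.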